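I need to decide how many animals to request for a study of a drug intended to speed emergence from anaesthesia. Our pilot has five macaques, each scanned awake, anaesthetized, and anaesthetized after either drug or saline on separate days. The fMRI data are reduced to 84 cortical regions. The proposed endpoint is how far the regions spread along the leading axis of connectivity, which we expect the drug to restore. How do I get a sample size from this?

Your sample size depends on how that spread is computed, so settle the endpoint first. With around 80 regions, a diffusion map built from the top 10% of connections and normalized angle similarity can be insensitive to changes of state. Required numbers scale roughly with the inverse square of the standardized effect, so an endpoint that halved the effect would need about four times as many animals.

1. Specify the endpoint before opening the pilot contrasts. I suggest first-gradient range, maximum minus minimum, using cosine similarity, 10% density and alpha 0.5.
2. Schedule sensitivity runs with normalized angle at 10%, 50% and 90% density, plus cosine at the two higher densities. These choices deserve your time far more than alpha does.
3. Screen for disconnected affinity graphs. Their eigenvalues can make λ/(1−λ) enormous and corrupt your variance estimate. If you find any, increase density for the whole pilot.
4. Separately for each setting, calculate every animal's drug-minus-saline difference. Divide the mean by the standard deviation of those differences to obtain d.
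5. Check whether anaesthesia narrows the range, the drug widens it and saline leaves it alone, with consistent signs across settings. Keep second-gradient range and dispersion, the total squared distance from the centroid over three gradients, as secondary endpoints. Eigenmode-based hierarchical integration is also worth considering for tracking arousal.
6. For 80% power at a two-sided 5% level, start from n ≈ 7.85/d² + 2 and refine it with an exact paired t calculation. Use a conservative d for the prespecified endpoint, because five animals give a noisy estimate.

Put all the variants in your application. Picking the largest pilot effect would understate the numbers needed, while relying on the defaults alone could make a useful study look infeasible. Cosine's advantage is only thinly supported, and the full set will show how much your request depends on it.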